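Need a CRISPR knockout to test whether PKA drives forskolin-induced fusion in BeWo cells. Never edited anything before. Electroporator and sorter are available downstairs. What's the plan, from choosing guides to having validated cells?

Use electroporated Cas9 protein and synthetic guides to knock out PRKACA and PRKACB, separately and together, since these catalytic subunits can compensate for each other.

Choose three guides per gene in CRISPOR, targeting early coding exons shared by all isoforms and avoiding the alternative first exons. Order modified sgRNAs, a safe-harbour control and primers spanning about 500 bases around each cut.

Mix 40 pmol Cas9 with 100 pmol guide for 15 minutes at room temperature, then electroporate about 200,000 cells in 20 µl. Optimise settings beforehand with GFP mRNA. After three days, Sanger sequence, estimate editing with ICE or TIDE, and combine the best guides.

Pools with over 80% knockout can give you an answer within a month. Otherwise, sort single cells into three or four 96-well plates with 50% conditioned medium, allowing another six to eight weeks. Freeze the pools first. Keep three clones with only frameshifted alleles, remembering that BeWo is aneuploid, and confirm loss of protein and forskolin-induced PKA substrate phosphorylation.

Test fusion with 20 to 50 µM forskolin for 48 to 72 hours against DMSO. Score nuclei within shared E-cadherin boundaries, because hCG can rise without fusion. Rescue with guide-resistant PRKACA confirms specificity.

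If double knockouts won't grow, assay freshly edited pools or express the inhibitor protein PKI.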